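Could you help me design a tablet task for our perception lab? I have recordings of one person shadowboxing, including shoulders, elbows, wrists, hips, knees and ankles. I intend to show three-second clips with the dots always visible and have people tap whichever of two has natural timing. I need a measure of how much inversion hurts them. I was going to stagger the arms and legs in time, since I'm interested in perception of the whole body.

Make different time offsets within each limb your starting choice, and run your staggered limbs alongside it. When two fighters are shown with short-lived dots, desynchronizing a limb's joints gives thresholds that roughly double upside down. Staggering intact limbs gives about equal thresholds, although it sounds like the better whole-body test. That contrast isn't established for a single figure, permanent dots or three-second clips, which is why your task should include both.

First, prepare the figure. Omit the head and pick three limbs at random, each with its three joints. Use the same selection for both alternatives in a trial.

Second, draw three random time offsets. For within-limb trials, hand all three to each limb, shuffling which joint gets which. Check this part of the code most carefully, since a limb whose joints share an offset keeps its internal motion.

Third, make the staggered trials by giving each limb one of the three offsets. The schemes now contain the same amount of shifting and differ only in which joints move together. Neither should displace any trajectory in space.

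Fourth, pair every altered clip with an untouched one of equal duration and appearance. On inverted trials, flip both. Interleave the schemes within each session.

Fifth, vary the spread of offsets to obtain four thresholds per person at 75 percent correct, one for each combination of scheme and orientation.

Finally, calculate each person's inverted-to-upright ratio for each scheme and compare the two across participants. If staggering gives a ratio near one, don't conclude that your participants lack biological motion processing, because people with a clear cost under other scrambling give that result with the paired fighters. If the within-limb ratio is reliably greater, the choice matters on your tablet as well, and that is the version to put in the finished app.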